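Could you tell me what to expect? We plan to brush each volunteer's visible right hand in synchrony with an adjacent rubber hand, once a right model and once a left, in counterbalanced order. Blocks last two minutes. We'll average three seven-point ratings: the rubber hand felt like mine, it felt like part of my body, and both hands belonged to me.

You might fear that practice will favour the second block, but counterbalancing spreads that across both models.

I looked harder at your averaging, because a combined score understates a change when some of its ingredients stay put. With the real hand in view, that can happen if a rating of touch on both hands is included. Double touch can remain strong with a wrong-sided model while ownership falls, hiding the fall.

Your three statements all ask about ownership, however, so there is no touch rating to dilute them. Expect a moderately lower average with the left model. Average the ratings as planned, subtract each person's left-model score from their right-model score, and use a paired t-test.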